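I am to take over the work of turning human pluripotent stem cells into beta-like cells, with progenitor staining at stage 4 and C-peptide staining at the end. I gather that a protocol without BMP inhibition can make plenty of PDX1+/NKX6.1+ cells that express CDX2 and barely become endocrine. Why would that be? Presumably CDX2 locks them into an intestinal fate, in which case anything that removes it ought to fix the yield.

My presumption goes beyond what is known. The failure is real in at least one protocol, and missing BMP inhibition does contribute to the CDX2. But the intestinal program is only a possible cause of the low yield, as those progenitors might just need different induction cues.

Removing CDX2 certainly isn't always enough. In that protocol, 100 nM LDN193189 confined to stage 2 lowers it and leaves endocrine output no better. Noggin across stages 2–4 both lowers it and raises output, though I shouldn't expect complete recovery.

So I need to measure function as well as markers. At the end of stage 4, I'll co-stain PDX1, NKX6.1 and CDX2, with definitive endoderm as my negative control, and find the share of double-positive cells carrying CDX2. A sister well gets three days of induction, then NEUROD1 and NKX2.2 staining.

Poor induction with low co-expression will send me to the induction recipe. Poor induction with high co-expression, in media lacking a BMP inhibitor, means adding 50 ng/mL Noggin throughout stages 2–4 beside the original protocol. I'll keep whichever yields more C-peptide+/NKX6.1+ cells.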